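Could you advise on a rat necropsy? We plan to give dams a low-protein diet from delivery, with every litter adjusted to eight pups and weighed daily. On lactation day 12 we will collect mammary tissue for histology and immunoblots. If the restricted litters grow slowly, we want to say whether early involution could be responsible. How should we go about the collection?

Most people would worry first about unequal suckling demand from litters of different sizes, but your eight-pup rule deals with that.

I would think harder about the fact that your outcome is a total, supplied by several separate organs. When contributors can fail independently, a healthy one tells you little about the rest, and the total can fall while the one you examined carries on working.

Your pups draw on six pairs of glands. If you took only the most convenient pair, and regression lay elsewhere, you would dismiss involution and might spend months analysing milk.

This can happen in mice, where the thoracic #3 glands can involute prematurely while the same dam's routinely sampled #4 glands have normal involution markers. The evidence is limited to one mutant line and the cause is unknown, so in rats it is a suspicion, which your collection can test.

Photograph all six pairs before removing any, and note suckled teats and pup deaths. From every dam, weigh and keep a defined thoracic pair and a defined abdominal or inguinal pair, plus any abnormal gland and its control counterpart. Fix one side and freeze the other, without pooling positions. In both regions, look for alveolar loss with raised pSTAT3, raised cleaved caspase-3 and reduced pSTAT5. Compare diets within each position, and don't exclude involution on a negative result from one.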